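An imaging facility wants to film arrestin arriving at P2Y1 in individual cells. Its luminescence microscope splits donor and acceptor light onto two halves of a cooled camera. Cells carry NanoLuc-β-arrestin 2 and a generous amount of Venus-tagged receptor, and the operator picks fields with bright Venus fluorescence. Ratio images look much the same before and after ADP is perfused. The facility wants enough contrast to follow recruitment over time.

Most people would first lengthen the exposure and express more receptor, so that each donor has more acceptors to find. Following the signal back to its source shows why this fails.

Let R be receptor abundance and p the fraction able to bind arrestin. In a simplified binding model with dissociation constant K, ignoring receptor depletion, the bound fraction of arrestin is

f = pR/(K + pR).

Because arrestin carries the donor, BRET above background is roughly proportional to f. Agonist raises p from its resting value p₀ to p₁, so

ΔBRET ∝ p₁R/(K + p₁R) − p₀R/(K + p₀R).

If p₀ is zero, the second term vanishes and extra receptor helps. But P2Y1 is constitutively active, so p₀ is positive. At large R, both terms approach one and their difference disappears, whatever the exposure. At tiny R, both approach zero. The best contrast lies between. An inverse agonist lowers p, so a large drop exposes arrestin that was already bound.

Since K and p₀ are unknown, locate that level experimentally.

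1. Fix arrestin DNA at the lowest amount that images reliably.
2. Dilute receptor DNA across three orders of magnitude, from ten times the arrestin amount to one hundredth of it. Balance with empty vector, and prepare a donor-only dish.
3. Image each level after 15 minutes with vehicle, 10 µM ADP or 1–10 µM of the inverse agonist MRS2500. Choose fields without favouring bright Venus.
4. Subtract camera background and divide acceptor by donor intensity. Vehicle minus donor-only gives net basal BRET, and ligand minus vehicle gives ΔBRET.
5. Verify that donor brightness stays constant while the baseline and the MRS2500 drop diminish with dilution.
6. Film at the level giving the largest reproducible ADP rise.

The model predicts only the shape of this relationship, so repeat the series whenever tags or cells change.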